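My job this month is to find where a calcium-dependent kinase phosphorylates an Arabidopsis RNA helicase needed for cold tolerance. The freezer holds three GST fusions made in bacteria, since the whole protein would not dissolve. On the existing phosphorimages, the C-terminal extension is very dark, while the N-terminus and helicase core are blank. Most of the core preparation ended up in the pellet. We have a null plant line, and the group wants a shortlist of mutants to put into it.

I could simply mutate the extension, but these images may mostly reflect which piece behaves well in bacteria. If the core misfolded, it could give no signal even though part of it is a good substrate. I don't know how common that is, so I will test it here.

First, I will mark predicted sites throughout the helicase, including the core, and check their conservation across plants. The clusters will determine my boundaries.

Second comes the step that matters most. For each cluster in or beside a folded domain, I will order a fragment of around 200 residues and one of around 120 nested within it. I can cut into the domain, aiming for loops and leaving sequence on both sides of every site. I don't need an intact core.

Third, I will record each construct's solubility, remembering that a tidy band does not prove folding.

Fourth, I will run the reactions with calcium to activate the kinase, alongside kinase-dead, GST-only and no-substrate controls.

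Fifth, I will subtract background and divide by moles of substrate. One fragment with reproducible, kinase-dependent labeling is enough to advance its region.

Sixth, I will shorten or shift any blank construct that contains predicted sites. Labeling by another kinase would not settle it. I will shelve a region only after short, soluble versions fail, and only provisionally, since they might lack a distant docking site.

Seventh, I will shortlist conserved sites from all positive regions. The extension's dark band will not push a core site down the list.

Finally, I will confirm residues by alanine substitution or mass spectrometry and look for them in helicase from plants, because cutting can uncover normally buried positions. Then I will test alanine and glutamate versions for rescue of cold tolerance. If neither rescues, I must consider both a damaged fold and a need for phosphate turnover.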